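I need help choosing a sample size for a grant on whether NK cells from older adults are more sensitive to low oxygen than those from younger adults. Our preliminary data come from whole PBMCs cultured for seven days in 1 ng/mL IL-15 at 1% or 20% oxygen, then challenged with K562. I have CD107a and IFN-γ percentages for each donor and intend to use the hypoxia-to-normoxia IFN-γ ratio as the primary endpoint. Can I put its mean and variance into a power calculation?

Each of your ratios comes from two cultures that develop differently over the week. At 20% oxygen, NK cells divide, and their cytokine production falls with successive divisions. At 1%, they barely divide and retain their output. This probably explains why IFN-γ, suppressed on day 3, tends to be higher in hypoxia by day 7. CD107a also evens out, though division explains that less well.

If your older donors' cells proliferate less, their controls will keep more output and their ratios will be lower. You could then power a study to detect a growth difference and mistake it for oxygen sensitivity. Establish the endpoint first.

1. Pilot donors from both age groups, labeling whole PBMCs with a division dye before seeding. Do not enrich NK cells, because their K562 responses differ little between oxygen levels.
2. Harvest on days 3 and 7, and challenge for five hours at the assigned oxygen level.
3. For each marker and donor, calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%) from the percentages of positive NK cells. Show both arms, so that a declining control is visible.
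4. Compare proliferation between age groups, then compare IFN-γ among cells with equal division counts. A gap that shrinks points to proliferation.
5. If the pilot confirms early suppression, make day 3 your primary endpoint. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/Δ)² donors per group. Here SD is the between-donor standard deviation of day 3 ratios, and Δ is the smallest group difference that matters.
6. Make direct target killing a separate day 7 endpoint, because it remains impaired despite normal degranulation.

The evidence behind this timing is thin, and day 3 may not be optimal. Take your variance from your own equipment, allow for the uncertainty of a small pilot, and recheck the timing if you switch to high-dose IL-15 or feeder-expanded cells.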